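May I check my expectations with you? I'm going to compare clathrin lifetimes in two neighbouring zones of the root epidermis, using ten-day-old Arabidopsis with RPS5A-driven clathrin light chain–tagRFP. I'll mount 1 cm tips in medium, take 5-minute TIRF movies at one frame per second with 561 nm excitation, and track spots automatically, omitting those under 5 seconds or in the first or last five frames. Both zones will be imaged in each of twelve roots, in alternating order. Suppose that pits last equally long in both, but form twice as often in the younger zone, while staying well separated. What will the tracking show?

My first expectation is matching lifetime distributions, with about twice as many tracks in the younger zone. Since the spots stay well separated, the extra pits shouldn't get linked into falsely long tracks.

Could the reporter upset that? A tag can alter coat dynamics, and bleaching or dim early stages can shorten apparent lifetimes, but both zones carry the same fusion and get the same illumination. RPS5A is most active in young, dividing cells, so brightness might differ somewhat. To produce a substantial lifetime gap, though, pits in one zone would have to spend much of their lives below detection. These are neighbouring zones of the same root, and the protein persists as cells move between them, so I'd expect a small effect at most. Alternating the order balances time on the slide, and your cutoffs trim equal distributions equally.

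So the first reading holds. Comparing zones within each of the twelve roots, you should see essentially equal lifetimes and roughly double the initiations per unit area per minute in the younger zone.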